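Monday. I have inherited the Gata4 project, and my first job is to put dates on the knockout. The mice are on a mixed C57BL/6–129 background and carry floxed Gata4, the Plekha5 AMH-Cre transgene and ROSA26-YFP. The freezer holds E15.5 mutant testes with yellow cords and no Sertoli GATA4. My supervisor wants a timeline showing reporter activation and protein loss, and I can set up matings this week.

The usual approach would be to quote E14–15 and treat E12.5 as untouched, but that date only says when someone had already found deletion. My freezer samples have the same weakness. This driver can have essentially every Sertoli cell labeled at E12.5, even though the protein may take another day to vanish.

So I need E11.5, sexed by PCR, plus E12.5 and E13.5, with E14.5 in case GATA4 is slow to clear. I also want Cre and reporter controls with wild-type Gata4. Since GATA4 is my target, I will find Sertoli cells using WT1 and position in the cords, leaving out PAX8-positive rete. Interstitial GATA4 will show that the stain worked.

Each embryo gets two scores: the share of Sertoli cells with YFP, and the share of YFP cells without GATA4. Double-positive cells need not mean failure, and PCR on sorted fetal YFP cells will test excision.

Other groups' timings are mixed, so I must see for myself whether E11.5 is blank. I will give intervals, or just "by E11.5" if labeling is already complete.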